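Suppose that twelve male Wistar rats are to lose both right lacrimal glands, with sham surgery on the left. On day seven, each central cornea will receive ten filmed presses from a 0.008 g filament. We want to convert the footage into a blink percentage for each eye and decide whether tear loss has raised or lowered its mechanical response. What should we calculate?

Every press offers two occasions to blink: while the filament is held and just after it lifts. With both intervals kept constant, let a presses produce a blink only during the hold, b only on release, and c on both occasions. For ten presses, the percentages are:

Pressure: P = 10(a + c).

Release: R = 10(b + c).

Either: E = 10(a + b + c) = P + 10b.

Writing Δ for dry minus sham gives ΔE = ΔP + 10Δb. A sufficient excess of release-only blinks therefore makes ΔE positive even when ΔP is negative.

That is what happens in these rats on day seven. Sham eyes have P near 50% and rarely blink on release. Dry eyes have a lower P but often blink on release, so the obvious score, E, suggests hypersensitivity while concealing the drop.

Spontaneous blinks can also enter R, so compare it with equally long unstimulated windows. Neither P nor E is established as the true measure of sensitivity.

Calculate all three percentages. If ΔP and ΔE agree, state your rule and proceed. If they conflict, as expected here, report both without inferring hypersensitivity from E alone.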